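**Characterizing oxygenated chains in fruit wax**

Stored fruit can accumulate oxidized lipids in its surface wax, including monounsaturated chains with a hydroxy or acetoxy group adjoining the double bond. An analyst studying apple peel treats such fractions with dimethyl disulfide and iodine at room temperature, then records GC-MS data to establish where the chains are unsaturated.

Analysts usually seek bis(methylthio) adducts, but this overlooks the main products of allylic acetates. Even after four days, these yield chiefly two isomeric mono(methylthio) alkenes, while tris(methylthio) compounds remain minor. Free allylic alcohols mainly add normally, yet acid hydrolysis destroys their adducts and also leaves mostly thioethers. Search 12 mass units below the acetate, and subtract 86 from each isomer's diagnostic fragment to obtain the masses flanking the three-carbon allylic unit. Then locate the oxygen in a separate portion hydrogenated before hydrolysis. The original double bond joins the unit's other two carbons.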